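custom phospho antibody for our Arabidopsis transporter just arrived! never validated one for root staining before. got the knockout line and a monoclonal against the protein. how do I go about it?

You need to show that the signal depends on both your protein and its phosphate. Start by staining wild type and knockout side by side, co-staining with the monoclonal if the host species differ.

Fix 4 to 5 day old seedlings in 4% paraformaldehyde for an hour, with phosphatase inhibitors such as 10 mM sodium fluoride, then use whichever wall digestion and permeabilization work for your monoclonal. Block in 3% BSA and try 1:100, 1:300 and 1:1,000 overnight at 4 °C, plus a secondary-only control. At identical settings, the signal should vanish in the knockout. Overlap with the monoclonal is reassuring but not required, since a monoclonal can miss the phosphorylated form in fixed tissue, possibly because its epitope is hidden. Judge any signal outside its pattern by the knockout and the controls below.

Next, treat permeabilized wild-type roots with lambda phosphatase, alongside enzyme plus inhibitors. The phospho signal should disappear only with active enzyme, while the monoclonal's stays. Competition by the phosphopeptide, but not the unmodified peptide, is useful support. The strongest eventual control is the knockout expressing a version with the site mutated to alanine.

If the knockout stains, dilute further or preadsorb against fixed knockout tissue. If signal survives phosphatase, deplete the antibody against the unmodified peptide (ask whether the supplier already did). If you see nothing, try a condition that should induce phosphorylation, and blot microsomal fractions to see whether it recognizes the protein at all.

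Aliquot it today, and save any peptides and preimmune serum that came with it.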